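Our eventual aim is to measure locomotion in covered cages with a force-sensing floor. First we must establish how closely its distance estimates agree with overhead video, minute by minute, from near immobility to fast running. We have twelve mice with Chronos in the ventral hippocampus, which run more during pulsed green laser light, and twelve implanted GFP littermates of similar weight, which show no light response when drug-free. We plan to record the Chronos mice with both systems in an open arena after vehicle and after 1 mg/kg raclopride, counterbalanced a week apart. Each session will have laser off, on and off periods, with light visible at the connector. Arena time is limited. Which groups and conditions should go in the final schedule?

The comparison you need is between two distance estimates from the same mouse in the same minute. Laser and raclopride serve to spread those minutes across the speed range, so another group earns arena time only if it reveals a disagreement between floor and video that you would otherwise miss.

Green light can warm tissue and act as a visible cue, and the GFP littermates would help if you were claiming that hippocampal activation causes running. Raclopride might even alter how a mouse reacts to that cue, which their drug-free results cannot exclude. But a mouse running because it saw the light still covers a distance that both instruments should report.

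The connector's glow also reaches the camera, however, and could pull the tracked position toward the head or make it jitter. That would put video error into your fastest minutes. It is a matter for a piece of opaque sleeving, and twelve more animals would not cure it. The patch cord can transmit small forces, but a slack, counterbalanced cord should contribute little, though your result will strictly describe tethered mice.

Raclopride can alter posture and gait as well as speed, and drugged stillness may be easier for the floor to read than a stationary mouse grooming. Your vehicle sessions with the laser off should supply natural pauses and grooming, so both kinds will be represented. If the drug blunts stimulated running, vehicle sessions still provide the fast end. A week is ample for washout, and habituation mostly changes how far the mice travel, which both systems see.

I would schedule the twelve Chronos mice under vehicle and raclopride, counterbalanced with off, on and off periods as planned, and leave out the GFP group. Cover the connector, and confirm beforehand that pulsing the laser does not move the tracked position of a stationary dummy. Then estimate agreement across speed, treating minutes as repeated measurements within each mouse. I am confident those twenty-four sessions are the right ones for this question.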